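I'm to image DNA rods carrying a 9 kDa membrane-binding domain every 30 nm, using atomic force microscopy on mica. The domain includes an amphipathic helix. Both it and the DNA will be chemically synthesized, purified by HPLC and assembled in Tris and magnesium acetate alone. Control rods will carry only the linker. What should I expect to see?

I'll be recognizing a domain by its outline, and anything clinging at the same sites could give a similar one. Septins made in E. coli are the worrying precedent. They apparently keep bacterial lipid through detergent, high salt and two affinity columns, and show regular clusters. A deletion would remove domain and cargo together, so each construct needs a lipid assay.

But that requires a source of lipid. My components will never have been inside a cell, and the buffer supplies neither lipid nor detergent.

I therefore expect small bumps about 30 nm apart, tip permitting, and none on the controls. I'll scan both samples with the same settings and score those bumps as the domain.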